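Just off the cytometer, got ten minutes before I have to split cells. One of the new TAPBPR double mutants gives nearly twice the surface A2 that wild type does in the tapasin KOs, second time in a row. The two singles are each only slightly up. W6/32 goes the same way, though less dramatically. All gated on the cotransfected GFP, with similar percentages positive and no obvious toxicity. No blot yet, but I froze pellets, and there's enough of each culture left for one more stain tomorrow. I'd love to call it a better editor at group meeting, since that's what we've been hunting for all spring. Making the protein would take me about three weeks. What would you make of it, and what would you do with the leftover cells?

It looks like a real gain in A2 rescue, but I wouldn't call it a better editor yet. Higher TAPBPR expression, better chaperoning or less ER retention of A2 could all do this. With TAPBPR's native transmembrane domain and tail, even the editing-defective TN6 mutant rescues, probably by chaperoning nascent A2. The smaller W6/32 shift fits, since it also counts other alleles.

I'd use the leftovers for a brefeldin A chase, to ask whether the extra A2 is well loaded. Split wild type and the double (plus singles and vector if possible) into 0, 2 and 6 hour treatments at about 5 µg/ml. Stagger the starts, stain together for A2, and compare the fraction remaining at matched GFP brightness. If cells are short, drop the 2 hour point.

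- Slower decay suggests better peptides, which supports editing.
- Equal decay suggests more A2 of similar quality, leaving editing open.
- Faster decay suggests that poorly loaded A2 is escaping.

Blot the pellets too, since matched GFP doesn't guarantee matched TAPBPR. If the double is more abundant, titrate the DNA and compare at equal protein. If you used the native anchor, retest wild type, the double and TN6 with the HLA-G transmembrane domain, which lets TAPBPR reach the surface. Provided TN6 fails there, rescue is a better proxy for editing.

Start the expression construct now, and unless abundance explains the gain, purify it alongside wild type for a peptide exchange assay. At group meeting, I'd say "nearly twice the A2 rescue in two experiments, our candidate for a better editor." For today, just keep enough cells back when you split.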